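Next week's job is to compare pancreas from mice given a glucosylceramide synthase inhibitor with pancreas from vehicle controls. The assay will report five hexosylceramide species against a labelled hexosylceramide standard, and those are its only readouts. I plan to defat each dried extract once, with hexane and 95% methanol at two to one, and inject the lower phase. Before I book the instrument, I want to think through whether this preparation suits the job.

Every analyte on my list carries a sugar. That is the detail that matters here, because hexosylceramides stay mostly in the methanol in this pancreas partition at up to 5% water, as the major phospholipids do.

The similar name could easily send me after the wrong problem. Plain ceramides are the ones that lose signal from the methanol layer as water rises. Compared with anhydrous methanol, they drop by about a quarter at 2% water and by more than half at 5%. If I were measuring them, I would begin at 2% and use the least water that removed enough fat. But my assay reads only the glycosylated lipids, and my standard belongs to that class too. I have no reason to change solvents for them.

Here is what I'll do at the bench. First, I'll weigh the tissue and add the labelled hexosylceramide before extraction, so that it accompanies the analytes throughout. I'll extract as usual and dry a portion equivalent to about 3 mg of pancreas. To that I'll add 2 mL of hexane and 1 mL of 95% methanol, using one batch of solvent for both groups. Each tube gets three 30-second bursts on the vortex and five minutes at 5,000 rpm.

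The triglycerides and cholesteryl esters will be mostly in the upper hexane layer, and the water helps to limit their carryover. I'll draw off the lower layer without disturbing the interface and prepare it for injection. Treated and control samples will go on in mixed order, with the usual blank and pooled quality control. Finally, I'll divide each peak area by that of the standard, normalise to tissue mass, and compare the groups.

The preparation fits what I am measuring. I'm keeping the 95% methanol and booking the instrument.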